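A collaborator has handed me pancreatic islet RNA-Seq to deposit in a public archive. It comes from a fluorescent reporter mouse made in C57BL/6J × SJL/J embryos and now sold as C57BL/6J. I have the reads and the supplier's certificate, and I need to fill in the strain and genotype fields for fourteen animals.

Copying the certificate could pass off every mouse as having the C57BL/6J Nnt deletion when intact SJL/J copies may have survived backcrossing. I'll check all fourteen individually, counting exact 31-base matches in raw reads to retained exon 2 and deleted exon 9, both taken from a full-length transcript. Solid support for both rules out pure C57BL/6J. Exon 2 alone means homozygous deletion, but only where a heterozygote should have yielded well over five exon 9 hits. I'll enter Nnt status in its own field and leave shallow samples unknown pending PCR.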